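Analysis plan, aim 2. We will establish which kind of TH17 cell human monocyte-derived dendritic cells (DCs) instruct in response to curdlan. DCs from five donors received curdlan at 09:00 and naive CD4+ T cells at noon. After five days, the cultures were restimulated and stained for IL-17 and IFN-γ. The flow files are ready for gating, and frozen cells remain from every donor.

The noon addition allowed only three hours of priming. Dectin-1-driven TGF-β activation takes many hours, and T cells that start without it lean toward IFN-γ co-production. Before assigning a phenotype, we will therefore compare donor-matched DCs primed for 3 h and 48 h, alongside unstimulated controls. Additional 3 h co-cultures will receive active TGF-β1 (20 ng/ml). For each priming time, we will report total IL-17+ frequency and double-positive cells divided by all IL-17+ cells. If both longer priming and TGF-β1 turn a co-producing majority into a minority, we will attribute that majority to our schedule.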